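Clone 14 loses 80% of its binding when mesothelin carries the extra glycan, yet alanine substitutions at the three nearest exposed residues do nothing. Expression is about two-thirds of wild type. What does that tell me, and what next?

Clone 14 most likely binds near the added glycan, which obstructs it without those three residues being important contacts. Glycans reach well beyond their attachment point, and single alanines often miss peripheral or backbone contacts. The other real possibility is that the mutation disturbs local folding. Two-thirds expression is unremarkable and unlikely to explain an 80% loss, although without normalization the true loss could be nearer 70%.

I'd proceed in this order:

1. Titrate clone 14 on equal amounts of tag-captured mutant and wild type, or normalize to surface tag on cells. Include a conformation-dependent antibody to a separate site, since losing that too suggests misfolding.
2. Remove the glycan while keeping a substitution, for example by putting glutamine at the introduced asparagine. Restored binding implicates the glycan, while continued loss points to the residue change.
3. If folding holds, scan exposed residues within about 15 to 20 angstroms. Use charge reversals or clusters of two or three substitutions, which reveal more than single alanines, then dissect the hits.
4. Compete clone 14 against mapped antibodies, such as SS1 for the membrane-distal region, for an independent location.

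If the scan stays silent, try human/mouse chimeras, provided clone 14 doesn't bind mouse mesothelin, or hydrogen-deuterium exchange. For now, describe it as sensitive to a glycan at that position, with contacts still unassigned.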